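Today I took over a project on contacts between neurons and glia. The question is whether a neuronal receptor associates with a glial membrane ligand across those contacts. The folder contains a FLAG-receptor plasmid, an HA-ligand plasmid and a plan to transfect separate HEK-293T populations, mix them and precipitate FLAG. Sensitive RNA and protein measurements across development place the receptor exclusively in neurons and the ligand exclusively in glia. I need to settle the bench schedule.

My first question is whether separating these proteins takes away anything the receptor normally has. Some baits may need partner in their own membrane before they can capture it from another cell. That is a concern when the two naturally share cells, even at low levels, and it calls for bait-plus-partner cells mixed with neighbours bearing a distinguishable partner.

Here the receptor is confined to neurons and the ligand to glia. One protein per population therefore reproduces the arrangement in tissue, and I will follow the existing plan.

1. I will transfect one population with FLAG-receptor, another with HA-ligand and a third with empty vector. I will confirm that both proteins reach the surface and that the tags spare known binding motifs.
2. After about 24 hours, I will trypsinize the cells and plate the receptor and ligand populations together, densely enough to touch. They will stay in co-culture for 48 hours.
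3. Alongside them, I will plate empty-vector cells with ligand cells to measure sticking to the beads. Receptor cells with empty-vector cells will test the HA antibody for cross-reactivity.
4. I will keep some receptor and ligand cells in separate dishes and combine them only after lysis, to see how much complex forms in the tube.
5. I will precipitate FLAG from every sample and blot the inputs and precipitates for FLAG and HA.
6. I will calculate HA signal divided by recovered FLAG. The co-culture must exceed both the ligand-free control and the combined lysates, and the receptor-free sample must be clean.

A signal that passes those checks in independent repeats will support association between cells, although it will not prove direct binding or a role in the animal. A blank will go into my report as no association detected in this assay. The two plasmids in the folder are sufficient, so I can seed cells tomorrow.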